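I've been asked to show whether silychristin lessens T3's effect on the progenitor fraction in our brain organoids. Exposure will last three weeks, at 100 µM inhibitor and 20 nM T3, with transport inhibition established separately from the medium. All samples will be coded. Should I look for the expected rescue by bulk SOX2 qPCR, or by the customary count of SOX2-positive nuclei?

Scoring bias is the obvious objection to counting, but the codes take care of that. I do pause at expecting a blocker to oppose a hormone's downstream effect. That expectation misleads when an endpoint's direction has merely been assumed and is then taken as proof of blockade. Under this very regimen, HR, KLF9 and DIO3 can inexplicably climb above T3 alone, which is why inhibition is judged from T3 depletion.

My endpoint, however, is the proportion of progenitors, and at these doses it behaves conventionally. Chronic T3 lowers the SOX2-positive fraction, and silychristin attenuates the decline. Bulk SOX2 RNA can stay flat while that happens, so it would miss what I want.

I'll stain sections as usual, count SOX2-positive nuclei over total nuclei, and read a shift back towards the vehicle value as a lessening of T3's effect.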